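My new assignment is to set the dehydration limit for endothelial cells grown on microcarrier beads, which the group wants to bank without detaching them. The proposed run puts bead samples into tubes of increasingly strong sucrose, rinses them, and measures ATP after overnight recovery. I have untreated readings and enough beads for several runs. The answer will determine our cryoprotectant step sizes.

I cannot assume that sugar changes only volume. These cells are adherent, and sucrose may harm them more than salt does at the same nominal osmolality. I will give every sucrose tube an NaCl partner, matched by osmometry, with identical buffer, timing and rinses, and express ATP relative to isotonic controls. A gap would warn me that more than shrinkage is involved. Reports conflict, so I need to see whether our beads show one at all. I will adopt an osmolality at which recovery stays high in both solutes.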